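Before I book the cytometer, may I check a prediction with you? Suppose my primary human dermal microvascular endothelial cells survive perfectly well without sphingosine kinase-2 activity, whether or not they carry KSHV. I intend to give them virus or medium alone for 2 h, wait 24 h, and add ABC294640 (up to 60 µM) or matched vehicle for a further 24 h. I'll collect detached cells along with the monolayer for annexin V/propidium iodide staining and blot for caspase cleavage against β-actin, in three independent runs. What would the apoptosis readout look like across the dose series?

I'll follow a dying cell from the well to the final percentage. It exposes phosphatidylserine, activates caspases and often detaches, so it could be lost with the medium. You collect those cells, which keeps it in both the flow sample and, provided you pool them there too, the lysate. It may then become permeable to propidium iodide, so I'd count both annexin-positive quadrants. Some cells will fragment and fall outside the scatter gate, but over 24 h that should trim a real response rather than erase it.

Could a healthy cell end up counted as dying? Lifting endothelial cells can damage their membranes, and infection may shift background death. Both could add several percentage points, but they apply equally to drug and vehicle within each infection group, so they set the baseline without creating a dose response.

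Then I ask where else the drug goes. ABC294640 is not perfectly selective: at tens of micromolar it can also reduce dihydroceramide desaturase activity and sphingosine kinase-1 levels. Your supposition doesn't exclude death by those routes. To change the prediction, though, they would have to kill an appreciable fraction of primary cells within a day in complete medium. Your top dose is only about six times the roughly 10 µM inhibition constant, serum binding lowers the free concentration, and those lipid changes often slow growth or induce autophagy without prompt apoptosis. I'd allow for a small rise at 60 µM, but I wouldn't predict a steep one.

So I expect an essentially flat dose series in both infected and uninfected cells. Annexin-positive fractions should stay near their own vehicle baselines, roughly 5–15%, with faint or absent cleaved caspase bands and even β-actin. A clear rise would go against that prediction, and I'd then use sphingosine kinase-2 knockdown to check whether the kinase was responsible.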